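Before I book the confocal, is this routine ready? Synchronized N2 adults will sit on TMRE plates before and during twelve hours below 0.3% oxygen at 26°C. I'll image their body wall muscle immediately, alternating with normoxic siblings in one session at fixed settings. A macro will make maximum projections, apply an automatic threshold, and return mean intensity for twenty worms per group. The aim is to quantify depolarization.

Instrument drift is the familiar hazard, and alternating the groups within one session takes care of it.

The macro needs changing, though, because it selects for brightness twice. That is risky whenever an experiment can introduce intensely stained objects other than the intended ones. Each selection enriches for the newcomers, until the result may say more about them than about the thing being studied.

Your exposure produces mitochondrial protein aggregates, even in N2, and TMRE stains them as puncta. The projection will favour these, and the threshold may then throw away dim, depolarized mitochondria. Since the controls have few puncta, the expected error is upward in the hypoxic group. Its size is unmeasured, but you could miss depolarization or even report hyperpolarization.

Rewrite the macro to exclude puncta from the potential measurement and tally them separately. Work on unsaturated, in-focus slices, subtracting a constant background from matched unstained worms. Segment permissively, preferably with a marker that doesn't depend on potential. Match a spot detector to blinded hand annotations and apply it unchanged to both groups. Enlarge the spots by about one resolution width, remove them, and take each worm's median from the rest.

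Before the full run, check the detector in an aggregate reporter strain, because polarized fragments can fool it. FCCP should collapse the retained signal, and overlays should show little exclusion in the controls. Keep the projections for counting puncta.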